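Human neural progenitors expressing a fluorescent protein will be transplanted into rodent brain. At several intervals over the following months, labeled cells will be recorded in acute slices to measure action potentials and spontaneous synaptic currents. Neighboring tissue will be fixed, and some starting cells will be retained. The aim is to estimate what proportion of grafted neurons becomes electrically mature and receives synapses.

Recording only labeled cells may not meet this aim. Transgenes can fall silent as progenitors become neurons, including at the AAVS1 safe harbor. If expression declines with maturation, fluorescence will steer us toward cells with weaker firing and fewer inputs. The supporting observations are sparse and do not establish the size of the effect, so the analysis will proceed as follows.

1. We will verify that almost every cell fluoresces before transplantation and monitor a sister culture through differentiation.

2. We will identify donor cells in tissue with STEM121 or human nuclear antigen. MAP2 or NeuN will mark neurons, and SOX2 and DCX will mark immature cells.

3. An observer who cannot see the reporter channel will select human neurons, which will then be graded bright, dim or negative. The targetable fraction per animal, f, is the central measurement because it determines how much of the graft the recordings describe. Grading will use native fluorescence matched to live slices, since antibody enhancement would inflate f.

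4. We will compare visibility across maturity classes and intervals. Poorer visibility among mature cells will indicate biased sampling.

5. Recordings will include dim cells. Each cell will receive a contrasting dye for later confirmation of human and neuronal identity, and we will note its brightness and whether it lies in the core or among host cells.

6. We will calculate each overall proportion as p = fv + (1 − f)u, with v and u the proportions in visible and invisible neurons. Without u, we will give the range fv to fv + 1 − f, which sampling error widens further.

7. To estimate u, we will patch unlabeled cells within the graft and verify their origin afterward.

If nearly all human neurons remain visible, the labeled sample will suffice. Otherwise, its results will be reported as specific to reporter-positive cells, with a statement that more mature, connected neurons may have been missed. We will not infer maturity from silencing, or host input from spontaneous currents.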